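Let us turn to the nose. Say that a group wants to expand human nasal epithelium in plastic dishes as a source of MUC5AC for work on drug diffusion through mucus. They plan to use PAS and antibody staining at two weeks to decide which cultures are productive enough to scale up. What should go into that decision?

They want the large molecule, so they should look for the large molecule. My reason comes from the eye. Human bulbar conjunctival outgrowths, kept on plastic in keratinocyte serum-free medium, take up both of those stains on day 14. They even release mucin. Yet by then you cannot detect MUC5AC mRNA, and the full-size protein is barely present in lysates. That doesn't prove that nasal cells do likewise, but it tells us where to begin.

Save freshly isolated cells from every donor. Lyse cultures after one week and after two, reduce the samples, and put 12 µg in each lane of a 3–8% Tris-acetate gel. Blot for MUC5AC and quantify the smear at about 500 kDa per microgram, as a percentage of the fresh sample. Resist counting the smaller bands.

For one donor, also compare stained fraction and RT-qPCR between fresh cells and day-14 sister wells, with a no-primary control. If the message plunges while the fraction hardly moves, the stain is overselling the culture. Then choose what to scale up from the blot.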